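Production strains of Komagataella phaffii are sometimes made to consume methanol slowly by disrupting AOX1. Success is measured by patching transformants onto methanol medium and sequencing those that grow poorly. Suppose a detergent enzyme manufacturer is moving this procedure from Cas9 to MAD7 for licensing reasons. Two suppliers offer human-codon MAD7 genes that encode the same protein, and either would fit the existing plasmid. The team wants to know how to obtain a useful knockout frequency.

Two linked choices largely determine the yield. The first is the nuclear localization signal. A Cas9 plasmid typically supplies SV40, with which MAD7 seldom edits this host, so replace it with the K. phaffii Set7 signal. The second is the exact coding sequence. Identical proteins do not guarantee equal performance, and even with Set7 one gene may edit most colonies while another misses most. Prefer a sequence already proven with Set7. Otherwise, attach Set7 to both genes and score 40–70 colonies each using one guide. Such rankings are known from limited settings, so verify the winner in the production strain.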